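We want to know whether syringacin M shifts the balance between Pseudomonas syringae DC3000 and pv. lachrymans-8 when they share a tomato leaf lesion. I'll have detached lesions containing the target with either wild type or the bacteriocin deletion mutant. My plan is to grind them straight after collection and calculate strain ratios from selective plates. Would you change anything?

Yes, dry the lesions and allow regrowth before grinding, as immediate sampling could miss the effect. Hold them for two days at 32.5% humidity over saturated MgCl₂, mist them, and give them two days at 100%. Treat both mixtures identically, since drying kills bacteria by itself. Expect roughly a tenfold shift toward the producer relative to the mutant mixture. On filter discs this pair shows suppression after drying and none without it. Whether lesions need the drying or simply the extra time is unsettled, but the four-day treatment works, so use it.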